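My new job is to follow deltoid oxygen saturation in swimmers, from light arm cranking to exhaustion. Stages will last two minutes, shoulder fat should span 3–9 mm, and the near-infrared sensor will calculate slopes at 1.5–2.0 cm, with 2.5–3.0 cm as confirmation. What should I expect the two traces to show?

The confirming test works just like the one it confirms. Tests with a common blind spot tend to miss things together. Clearing, death staining and colony counts can all declare a yeast unresponsive to a killer neighbour while its cells change shape, since all three register only inhibition or death.

Neither of my pairs can tell muscle from the less responsive fat above it. I expect similar falls, then, and suspect that both will be too shallow, making the better-padded swimmers look like poor oxygen extractors. The evidence is from thighs, so I must check.

I won't take a match as proof of little dilution, because slopes cancel thin skin-like absorbers and leave fat in. I'll measure everyone's fat at the sensor site and plot each pair's fall against it. I'll also compare total hemoglobin between pairs. Dilution should show as smaller falls under thicker fat, with more hemoglobin at the long pair.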